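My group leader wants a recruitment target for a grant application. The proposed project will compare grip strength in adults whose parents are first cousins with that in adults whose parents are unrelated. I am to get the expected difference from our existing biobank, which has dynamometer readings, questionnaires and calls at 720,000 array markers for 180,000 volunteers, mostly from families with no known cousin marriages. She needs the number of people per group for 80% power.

The target depends on the inverse square of the expected difference, so halving that difference would quadruple our recruitment. My choice of inbreeding coefficient could do exactly that.

Inbreeding depression seems to arise largely from rare recessives, which become homozygous inside long segments shared by descent. F_ROH measures those segments. F_UNI adds coincidental homozygosity at common markers, giving β_UNI ≈ β_ROH × var(F_ROH)/var(F_UNI). An outbred biobank suffers most, regardless of size. I'll base the budget on F_ROH.

1. I'll split the called autosomal data by ancestry and array, then exclude markers below 5% minor allele frequency and markers or volunteers over 3% missing. There will be no imputation or linkage disequilibrium pruning.
2. I'll find runs of homozygosity with PLINK: `--homozyg --homozyg-window-snp 50 --homozyg-snp 50 --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50 --homozyg-window-missing 5 --homozyg-window-het 1`.
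3. Each volunteer's summed kilobases over 3,000,000 gives F_ROH. I'll regress grip on it with age, sex and at least ten principal components.
4. The expected difference is d = 0.0625 × slope. At two-sided 5% significance, I need about 16 × (residual SD/d)² people per group.
5. I'll repeat that across the slope's confidence interval. Its standard error, roughly residual SD/(√N × SD(F_ROH)), may be large.

Not every lab finds F_ROH superior, so I must verify this before sending a number. I'll obtain F_UNI with `--ibc`, compare its shrinkage with the prediction, and see whether F_ROH dominates a joint model. I'll also fit together the fractions in 1.5–5 Mb runs and longer runs, plus outside homozygosity (the `--het` coefficient minus F_ROH). I expect the first two slopes to agree and the third to be small. A signal only in longer runs could be social confounding.

Finally, scaling to cousins assumes linearity, so I'll inspect F_ROH bins. I'll try adjusting for religiosity and education, though inbreeding may itself affect education, and compare siblings if we have very many. Confounding could inflate d and leave us underpowered.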